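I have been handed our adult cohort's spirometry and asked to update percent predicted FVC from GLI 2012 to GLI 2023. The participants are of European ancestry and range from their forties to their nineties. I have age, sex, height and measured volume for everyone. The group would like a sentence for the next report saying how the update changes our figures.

My first guess is that everyone gains, since pooling should lower European predictions. But GLI 2023 was refitted with ancestry weights held constant across ages, so the old predictions do not bound it. Europeans dominate its oldest data, which probably flattens the curve, although that explanation is unconfirmed. At average height, it predicts more FVC than the European equation beyond about 78 in women and 91 in men.

I need both predictions for each person, then old percent predicted × old prediction / new prediction. I will report by sex and age, expecting losses past the crossover.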